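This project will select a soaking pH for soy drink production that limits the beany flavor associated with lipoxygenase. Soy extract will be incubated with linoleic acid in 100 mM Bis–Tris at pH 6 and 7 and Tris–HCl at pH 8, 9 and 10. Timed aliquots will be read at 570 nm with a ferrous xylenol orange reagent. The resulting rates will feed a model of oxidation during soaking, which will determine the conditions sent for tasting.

The readings arise when hydroperoxides convert ferrous iron to ferric iron, which binds the dye. The color produced per micromole depends on the aliquot's buffer and pH, even with a large surplus of acid, and may differ about twofold across our Tris conditions. A common calibration would make the model overstate oxidation at high pH relative to low pH, so we might reject a useful alkaline soak.

We will therefore generate five calibrations. Each will comprise a blank and linoleic hydroperoxide standards in the relevant incubation buffer, at identical pH and concentration and from the same batch. All wells will receive 30 µL of solution and 150 µL of fresh reagent, followed by 15 minutes at room temperature.

Concentration will equal the difference between sample and no-enzyme absorbances, divided by the slope of that condition's linear region. Only rates fitted to these concentrations will enter the model.

Because the expected bias is based on sparse evidence with cumene hydroperoxide, we will borrow no correction factors. An independently prepared product solution must read correctly in all five buffers before modeling begins.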